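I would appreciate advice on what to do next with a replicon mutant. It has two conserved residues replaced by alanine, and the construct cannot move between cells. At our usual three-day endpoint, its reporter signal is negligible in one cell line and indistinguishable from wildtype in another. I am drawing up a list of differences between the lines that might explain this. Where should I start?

Start by checking that the bright cells still contain your mutant. Three days is enough for a rare wildtype revertant to dominate, making a defect common to both lines appear confined to one.

Sequence across the substitutions by RT-PCR, using DNA-free input RNA and early and late samples from the bright line. Inspect the raw traces, dividing wildtype peak height by combined peak height at each edited base. If wildtype gains ground, the residues matter there too, and you should retest a freshly verified clone for contamination. Pursue cellular explanations only once the whole replicon proves stable.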